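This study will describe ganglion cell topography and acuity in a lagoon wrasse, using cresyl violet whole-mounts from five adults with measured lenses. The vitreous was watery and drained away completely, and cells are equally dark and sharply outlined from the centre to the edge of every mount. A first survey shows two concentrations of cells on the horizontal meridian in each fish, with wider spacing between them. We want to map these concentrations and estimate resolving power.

A divided meridian is suspect when thick vitreous remains on the central retina and weakens the stain, hiding cells within a continuous streak. In these eyes the vitreous came away completely, and central cells are stained as strongly as peripheral ones. The wider spacing therefore represents lower density. We will count the existing slides and interpret the maps in the usual way.

We will outline each retina and lay a systematic grid with a random start over it, choosing the spacing to give about 200 sites. Each count will be divided by the frame area to give cells/mm². Our target is a coefficient of error below 0.1, and we will sample more closely if a retina misses it. Both concentrations will then be resampled at half the grid size to locate their maxima.

Where displaced amacrine cells cannot be told from ganglion cells, we will count them together and state this in the report. We will make no uniform subtraction, because in reef fish these cells lie mainly outside the specialised regions and such a correction would tend to understate the peaks.

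We will draw density contours separately for each fish and record the position and height of both maxima. If the full counts confirm the survey across animals, we will describe two separate areas of high density.

Acuity will be calculated from each animal's higher maximum, D. Focal length f will be 2.55 times its lens radius in millimetres, and the angle covered by one millimetre of retina will be a = arctan(1/f), in degrees. The estimate is then √D/(2a) cycles/degree. We will give individual values, their mean and their spread.

For context, we will compare the results with available cone maps, with wrasses of similar size and with the 4–27 cycles/degree typical of shallow reef fish. We will label the estimates as anatomical, since behavioural acuity is usually lower.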